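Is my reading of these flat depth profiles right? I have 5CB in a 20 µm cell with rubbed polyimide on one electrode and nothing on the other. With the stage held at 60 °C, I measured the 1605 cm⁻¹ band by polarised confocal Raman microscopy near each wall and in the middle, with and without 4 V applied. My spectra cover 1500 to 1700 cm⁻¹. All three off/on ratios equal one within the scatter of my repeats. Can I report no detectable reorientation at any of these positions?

Yes, you can report that from the ratios you have.

Raw off/on ratios become misleading when a voltage turns the director of an ordered liquid crystal. The light then meets a different refractive index, the focal volume moves and deforms, and the collected signal changes by an amount that varies with depth. In that situation you would divide by an orientation-independent band of the liquid crystal before comparing positions.

Your cell, however, is at 60 °C, and 5CB becomes isotropic at about 35 °C. There is no bulk director to turn, and 4 V across 20 µm induces negligible birefringence so far above the transition. The focus is therefore the same in both voltage states. Any fixed loss of signal with depth appears in both numerator and denominator and cancels.

Give the mean ratio and its uncertainty at each position, and state the temperature and voltage. Your spectral window is sufficient, and nothing needs remeasuring. A ratio of one is just what an isotropic liquid should give under these conditions.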